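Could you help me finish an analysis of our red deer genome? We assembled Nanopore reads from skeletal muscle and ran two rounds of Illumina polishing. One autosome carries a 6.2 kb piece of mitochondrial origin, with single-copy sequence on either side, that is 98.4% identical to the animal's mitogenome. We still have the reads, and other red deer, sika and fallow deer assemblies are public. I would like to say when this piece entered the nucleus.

First, use the flanks to extract this locus from the other assemblies, and compare every copy's identity to one mitogenome, doubled end to end to handle circularity. Orthologues should score almost alike. Muscle is rich in mitochondrial DNA, and polishing may write those bases over a correctly placed insert. If the others score near 91%, your copy would give an age roughly five times too young. That mechanism is inferred, and most loci agree, so your value may survive.

If the copies disagree, rebuild yours using only Nanopore reads anchored in the flanks, without Illumina polishing. Give no date until the sequence is corroborated.

For an insert under about 10 million years old and above 80% identity, reconstruct the ancestral deer mitogenome. Use alignments over 150 bp, omitting the control region. Among sites where ancestor and modern mitogenome differ, find the fraction f at which the insert has the modern base. Its age is (1 − f) × T, where T is the ancestor's age. Report a range, checked against a mitochondrial tree and against which deer carry the insert or have cleanly joined flanks.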